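Who gets left out when everyone must pass the same test? In hearing research, checking for a brain response only at a modulated tone's main frequency misses healthy people whose response shows only at a neighbouring one. Differences in how they encode the sound may be responsible.

In brain imaging, software discards dim parts of a scan as lying outside the brain. EEG equipment, probably through its cables, can darken real cortex enough to be discarded too, and the untested region then looks inactive. Both rules remove a particular group of real signals.

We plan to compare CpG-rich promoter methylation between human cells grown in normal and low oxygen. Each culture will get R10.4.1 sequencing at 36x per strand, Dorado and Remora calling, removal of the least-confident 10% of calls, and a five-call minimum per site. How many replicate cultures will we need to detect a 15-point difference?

The answer depends on what survives a uniform cutoff, and atypical cases can fail one again and again. Hard-to-call sites correspond to the overlooked listeners and the darkened cortex. Assuming even losses would overstate our power, and untested sites could be mistaken for unchanged ones.

This filter can leave roughly 10% of island sites short of five calls despite 36x coverage. They appear to be mostly unmethylated and are probably ambiguous in most reads, so replicates cannot be planned from mean depth.

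1. Sequence a pilot from each condition, fixing the threshold genome-wide.
2. For islands and CpG-rich promoters (observed-to-expected CpG above 0.6), count the fraction of sites that meet the minimum only before filtering.
3. If important sites are lost, try another caller or a looser threshold, checking against bisulfite data where available.
4. Calculate replicates from the observed passing calls in the target promoters, together with variation between cultures.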